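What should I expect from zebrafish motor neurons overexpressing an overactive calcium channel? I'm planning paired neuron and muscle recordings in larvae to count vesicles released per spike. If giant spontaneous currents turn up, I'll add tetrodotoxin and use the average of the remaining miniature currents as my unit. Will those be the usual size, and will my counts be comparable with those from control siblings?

They may be normal, but don't count on it. At fly larval junctions overexpressing certain gain-of-function calcium channels, minis can remain over one and a half times normal after the giants are blocked. Several vesicles per mini is one possible explanation. If that happened in your fish with unchanged single quanta, your counts could be about 40% low.

Since this is only a risk in zebrafish, begin by overlaying mutant and sibling mini histograms. If they match, your ratio is reasonable.

If the mutant minis are larger, there is a workable though unproven check. In a few fish per group, omit tetrodotoxin and lower calcium until most spikes evoke nothing. Read quantal size from the first amplitude peak above the failures, trying about 80% failures and 100 successes if it is unclear. You can also calculate quantal content as ln(trials/failures), assuming Poisson release, for that calcium alone.

Keep your unit if the peak matches the minis, and report just amplitudes and failure rates if no peak appears. If it is normal and below the mean mini, try the peak as your unit.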